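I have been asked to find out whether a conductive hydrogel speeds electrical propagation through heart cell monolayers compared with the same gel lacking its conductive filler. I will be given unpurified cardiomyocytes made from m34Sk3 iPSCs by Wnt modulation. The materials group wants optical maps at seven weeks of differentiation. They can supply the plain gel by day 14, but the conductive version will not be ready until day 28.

Most people would seed each gel as it arrives, or hold all the cells until both are ready. The first choice would confound my comparison. These mixed cultures conduct evenly when replated by day 18, whereas from day 21 they form clusters and conduct slowly and erratically, possibly through losing their capacity to assemble connected pathways. The conductive gel could look harmful simply for having received older cells.

Seeding both on day 28 would match the groups, but I would be comparing two defective sheets. I cannot count on the remaining three weeks to mend them, since the defects outlast recovery periods of ten days and more.

So I need young cells and both materials on the same day, with all the ageing done on the gels. I should also keep untouched sister wells, and check at 60 and 100 beats per minute for continuous fronts and a response to every pulse.

I will start the differentiation two weeks later, seed both gels on its day 14, and map them in place on day 49.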